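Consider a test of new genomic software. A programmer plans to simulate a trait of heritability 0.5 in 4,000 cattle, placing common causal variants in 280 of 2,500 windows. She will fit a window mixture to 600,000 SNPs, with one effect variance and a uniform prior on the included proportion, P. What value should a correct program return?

Arithmetic suggests 0.11, but the test asks the program to select among vastly more explanatory variables than it has measurements. Clusters of such variables can earn a place without containing any cause, probably by accounting for chance variation. Each window here supplies 240 candidates, so P may approach one, although samplers can differ. The programmer could then hunt for a bug that does not exist. With window-specific variances and a start at 0.11, she could get an empty success, because P would barely move.

She should test estimation on about 50,000 evenly spaced SNPs, retaining the common variance and expecting ten SNPs per included window. Chains launched from 0.04 and 0.4 should both arrive near 0.11. She should then test the full panel with P fixed at that posterior mean, two SNPs expected per included window, and the variance prior recalculated to match.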